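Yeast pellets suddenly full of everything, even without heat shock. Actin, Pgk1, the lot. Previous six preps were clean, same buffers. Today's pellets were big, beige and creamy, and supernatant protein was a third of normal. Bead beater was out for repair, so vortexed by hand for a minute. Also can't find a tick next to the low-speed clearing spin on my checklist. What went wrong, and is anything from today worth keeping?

My pellets are almost certainly unbroken cells. A minute of hand vortexing gave poor lysis, hence the low supernatant protein, and I probably skipped the clearing spin, so whole cells came down with their actin and Pgk1. A speck of pellet under phase contrast should settle it if it's full of bright, intact yeast.

Today's fractions are no good for quantifying aggregation, though the supernatants will do for antibody tests. Any pellets kept cold and out of SDS or urea could be lysed again for a practice run. Untouched frozen cells are still fine.

For the repeat:

1. I'll borrow a bead beater, or vortex at full speed with an equal volume of 0.5 mm glass beads for eight to ten 30-second bursts. A minute on ice between bursts will keep warming from creating aggregates.
2. I'll check for roughly 80% breakage under the microscope. If vortexing can't get there, I'll grind the cells in liquid nitrogen.
3. I'll clear at my usual setting, or about 800 × g for 3 minutes at 4°C, then transfer the supernatant and clear again. Spinning much harder risks losing large aggregates.
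4. I'll confirm normal protein yield and equalise concentrations before the high-speed spin.

A tiny unstressed pellet with almost no Pgk1 will mean the prep is back to normal. Setting out tubes labelled "cleared" beforehand should make that spin harder to miss.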